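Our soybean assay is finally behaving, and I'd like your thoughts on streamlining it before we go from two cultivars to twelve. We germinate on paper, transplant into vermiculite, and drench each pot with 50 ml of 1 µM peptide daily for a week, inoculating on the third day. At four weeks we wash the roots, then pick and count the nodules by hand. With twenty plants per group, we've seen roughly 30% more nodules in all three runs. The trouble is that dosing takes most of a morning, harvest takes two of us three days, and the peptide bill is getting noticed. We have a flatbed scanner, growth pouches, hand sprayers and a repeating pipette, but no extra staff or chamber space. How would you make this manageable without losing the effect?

I'd keep the vermiculite and root drench, since pouches or spraying could change the effect, and cut the dosing first. In one proven cultivar, compare your current regime with 50 ml and 10 ml on days 1, 3 and 5, all at 1 µM with matched mocks. Pipetting 10 ml at the stem base, after watering, would save about 90% of the peptide. If both weaken the effect, try 10 ml daily.

At harvest, wash and freeze the bagged roots to spread the work. Strip nodules onto the scanner and count them in Fiji, checking twenty plants by hand.

Run the twelve cultivars in successive batches of three or four, each with mocks and a reference cultivar. Keep twenty plants per group unless your existing variance justifies fewer.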